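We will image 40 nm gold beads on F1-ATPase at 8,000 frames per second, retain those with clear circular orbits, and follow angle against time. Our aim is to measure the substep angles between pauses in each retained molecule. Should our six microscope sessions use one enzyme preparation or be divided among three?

Replication cannot repair a filter that consistently excludes one class of real cases, so I considered your orbit criterion first. Single-cell sequencing has such a problem when demanding perfect agreement among reads discards true deletions. In rotation assays, choosing circles can omit most rotors and depress Vmax despite a normal Km and fit, which is why population speeds call for selection and measurement by directional spectra.

That error requires the chosen beads to stand for a population's speed. You are locating pauses within individual revolutions, which demands clean angle traces and cannot be done from a spectral peak. Keep the circles and the angle analysis. Give two sessions to each of three preparations, and report substep angles by molecule and preparation.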